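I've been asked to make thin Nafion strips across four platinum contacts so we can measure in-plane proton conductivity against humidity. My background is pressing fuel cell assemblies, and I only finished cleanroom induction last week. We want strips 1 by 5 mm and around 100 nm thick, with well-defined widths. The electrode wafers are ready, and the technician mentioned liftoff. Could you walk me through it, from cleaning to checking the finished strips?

Liftoff should work well: you open windows in photoresist, spin Nafion over them, then dissolve the resist to leave strips. Tune the thickness and check liftoff on patterned spare wafers first, since the windows can hold extra liquid.

- Rinse with acetone, isopropanol and water, then dry for 5 minutes at 120 °C.
- Pattern 15 to 20 µm of a resist such as AZ 4620, with each window crossing all four contacts. Nafion goes on as a liquid far thicker than the final film, and deep wells help each strip dry separately. Thinner resist may work, but test it first. Check that the resist survives your diluted dispersion, since alcohols attack many resists.
- Give it 30 seconds of gentle oxygen plasma for adhesion.
- Dilute 5% Nafion to about 2.5% with isopropanol and water. Start at 2000 rpm for 60 seconds and adjust towards 100 nm.
- Dry at 80 °C for 5 minutes.
- Lift off in acetone without sonication, rinse with water and blow dry.
- Anneal every wafer identically, say at 120 °C for 20 minutes, because thermal history changes conductivity.
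- Inspect for tears at the platinum steps, then measure width by microscope and thickness, including any raised rims, by low-force profilometry.

If the resist or edges fail, blanket coat and etch with oxygen plasma through a stencil covering the strips.

Unlike your fuel cell membranes, these films hold so little acid that trace salts matter, so use fresh deionised water. Include an unpatterned control to reveal processing damage, and let resistance settle at each humidity.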